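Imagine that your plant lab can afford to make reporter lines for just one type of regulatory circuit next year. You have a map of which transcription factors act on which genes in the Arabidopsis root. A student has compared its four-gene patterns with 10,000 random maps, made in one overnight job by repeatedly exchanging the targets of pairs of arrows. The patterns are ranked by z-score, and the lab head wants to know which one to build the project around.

All of those random maps came from a single chain, each made by modifying the one before. Such a chain can linger among similar networks, which tends to shrink the standard deviation and inflate z. The mean can be off in either direction. Tomorrow night's job might nominate a different circuit. We don't know how common this is, so test your own map before committing the year.

First, decide what you are measuring. Many programs test concentration, a pattern's count divided by the count of all connected patterns of its size. Because randomization also moves that total, a circuit can be more numerous than expected while making up a smaller share. Pick your statistic in advance and calculate both.

Next comes the part that deserves most of your effort. Launch at least four chains with different seeds, keeping the counts from every map. Do the histograms, means, standard deviations and verdicts match? Estimate each chain's effective sample size as N/(1 + 2Σρ), where N is the number of maps and the autocorrelations ρ are summed over lags. A trapped chain can look healthy alone, so the comparison is essential, although agreement doesn't prove uniform sampling.

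If the chains conflict, use more exchanges before and between samples. You could also draw independent maps by randomly pairing arrow ends and discarding every invalid map whole, but that is usually too slow. If the conflict remains, call significance unresolved.

Then count the b maps that match or exceed your observation, and take p = (b + 1)/(N + 1). These distributions can be skewed or have several peaks, so z = 5 guarantees only a p of about 0.04 or less. You cannot resolve values below roughly one over the effective sample size.

Multiply each p by the number of patterns tested, and correlate their counts across random maps, since several winners may be one finding.

Finally, give your lab head the statistic, sampler settings, fold enrichment, empirical p-value and range across runs. Spend the money on a circuit that holds up in every chain.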